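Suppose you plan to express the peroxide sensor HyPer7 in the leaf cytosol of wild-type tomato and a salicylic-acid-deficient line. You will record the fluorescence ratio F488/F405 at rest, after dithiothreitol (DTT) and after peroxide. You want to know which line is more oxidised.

Why not take each line's DTT reading as zero, as usual?

DTT can raise the ratio, as it does in salicylic-acid-depleted NahG Nicotiana benthamiana cytosol. A falsely high zero understates oxidation and can invent genotype differences.

How do you check tomato, where this is not established?

Infiltrate matched leaves of several plants per line with water or 10 mM DTT. Compare raw ratios at three minutes.

What follows?

If DTT clearly lowers both lines' ratios, calibrate with it. If it fails in either, compare raw ratios or ratios relative to wild-type mock.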